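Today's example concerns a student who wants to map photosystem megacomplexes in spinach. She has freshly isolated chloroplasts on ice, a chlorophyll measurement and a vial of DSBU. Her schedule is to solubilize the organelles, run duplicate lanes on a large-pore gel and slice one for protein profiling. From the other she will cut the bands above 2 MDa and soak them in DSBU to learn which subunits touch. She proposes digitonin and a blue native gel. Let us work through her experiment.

Begin by asking what the detergent will meet. Chloroplasts that have been cross-linked whole give up little to digitonin, and for those you would use 1% SDS and trust the links to keep assemblies together. Her DSBU arrives only after electrophoresis. The detergent meets ordinary membranes, and nothing but noncovalent contacts will carry her megacomplexes through the gel. SDS would take them apart, so her proposal is right.

First, she divides the chloroplasts into portions of equal chlorophyll, keeping them cold and in dim light.

Second, she adds digitonin in native solubilization buffer, using her laboratory's established detergent-to-chlorophyll ratio and incubation. If there is no established ratio, she titrates for one that releases large complexes while keeping them whole.

Third, she spins out insoluble material and takes the supernatant.

Fourth, she loads the duplicate lanes beside native mass standards and runs the gel in the cold, with Coomassie in the cathode buffer. The dye binds to the complexes and gives them negative charge, which digitonin cannot do.

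Fifth, she cuts one lane into equal slices, digests them with trypsin and measures the peptides. Plotting each protein's iBAQ intensity down the lane gives its migration profile. She checks that known photosystem subunits peak together before trusting any unfamiliar companion.

Sixth, she excises the heavy bands from the second lane and equilibrates them in a buffer free of primary amines, which would otherwise consume the reagent. She adds DSBU, lets it react, quenches it and digests the proteins for mass spectrometry.

Finally, she puts the two kinds of evidence together. Matching profiles suggest that proteins belong to one assembly, and a cross-link between them strengthens the case. A missing link leaves the question open, because many real contacts never yield a detectable linked peptide.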